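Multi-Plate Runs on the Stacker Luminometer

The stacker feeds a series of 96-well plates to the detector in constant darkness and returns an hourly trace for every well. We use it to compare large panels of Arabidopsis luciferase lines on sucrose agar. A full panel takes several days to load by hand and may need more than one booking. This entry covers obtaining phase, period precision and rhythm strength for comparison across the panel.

1. Load only what you can start that evening, and stagger sowing for the remainder. This matters most. Collecting loaded plates in a light/dark cabinet until the stack is full gives each a different history. Each of the first few cycles in the wells can delay phase by about an hour and increase damping and failed fits, so loading order can pass for genotype.

2. Entrain entirely on growth plates. Move seedlings at about six days old, shortly before lights off, and begin at that dusk. Days added for recovery can weaken the rhythms.

3. Log transfer and start times, and keep the interval equal across groups. Keep it short as well, since an equally long wait can degrade every plate.

4. Pilot any treatment that needs cycles in the wells. Give solvent controls zero to three cycles, with the same age at recording, and select the shortest practical stay. Divide the number of fits needed by the fraction that succeeded to find how many seedlings to load. Allow for losing about a quarter after three cycles until you have your own figure.

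5. Analyze every plate by FFT nonlinear least squares over one window of at least three cycles, because damping makes different windows hard to compare. Use the second circadian peak for phase and the standard deviation of period for precision.

6. Report the percentage of unfitted seedlings and count each as a relative amplitude error (RAE) of 1. Calculate (sum of fitted RAEs + number of failures) / total seedlings. This rises as rhythms weaken, whereas a mean of fitted wells leaves out the worst cases.

7. Inspect these measures and damping against days in the wells. Where controls decline, an apparent improvement or phase advance may partly be prevention of that decline.

8. Repeat the pilot before using constant light, sucrose-free medium or larger vessels. The evidence is from one laboratory and largely one reporter, and the roles of confinement and age remain unresolved.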